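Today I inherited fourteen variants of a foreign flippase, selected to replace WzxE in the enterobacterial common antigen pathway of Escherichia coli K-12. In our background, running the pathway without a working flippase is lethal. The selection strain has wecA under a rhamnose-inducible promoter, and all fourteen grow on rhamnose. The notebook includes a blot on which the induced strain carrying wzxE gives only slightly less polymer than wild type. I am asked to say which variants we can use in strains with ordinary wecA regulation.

Above all, I must test each variant with wecA back under native control. The blot cannot substitute for that. Both lanes come from cells using WzxE, and the slight difference between them is no measure of the added strain on a barely competent flippase. A variant could survive on rhamnose while making little polymer, yet die with normal pathway entry.

I will start building the recipient now. It needs untouched wecA and an IPTG-inducible wzxE at a neutral site. IPTG stays in the medium while I put each variant at the wzxE locus, behind the existing promoter and ribosome-binding site. Otherwise I might recover suppressors and mistake them for successes.

While that is under way, I can clean up the collection. Any isolate with no polymer goes out, and the remaining alleles get retransformed into fresh selection cells. That ties rescue to the allele, though only on rhamnose. I will also quantify polymer per cell mass and examine colonies and cell shape, using wild type and the selection strain with wzxE as references. Poor yield would suggest that a variant has little margin.

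Once the new strains exist, I will spot serial dilutions with and without IPTG. WzxE is my positive control, and the unmutated foreign flippase is my negative. I want colony sizes and the count without IPTG divided by the count with it, for every allele. Sampling the best few would leave the rest unknown.

Anything that passes must then lose the inducible wzxE and still grow and make polymer. That rules out help from a leaky promoter.

My table will have one column for rescue with induced wecA and another for native wecA. I know of no dependable rate for converting one into the other, so I will promise no number yet and schedule the follow-up work on the assumption that only a minority may be usable.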